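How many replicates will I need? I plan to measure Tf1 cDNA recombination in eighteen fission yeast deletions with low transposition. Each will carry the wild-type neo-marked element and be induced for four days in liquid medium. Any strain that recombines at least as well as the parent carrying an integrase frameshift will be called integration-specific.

**Best answer:** Your threshold uses the loss of a whole protein to represent the loss of one reaction. Such changes often remove several functions, and the intended one gets all the credit. A double mutation in the scaffold TKS5 makes lipid binding look essential for reaching endosomes, because it also breaks a protein association.

Your frameshift loses integrase, which your deletions should still make. Since that protein promotes recombination without catalysis, your threshold is too low, and earlier defects will pass however often you replicate.

Compare with catalytically dead integrase: expect roughly 67% of wild type, against 45% for the frameshift. Make several active-site substitutions, and confirm normal protein and no integration. Set the cutoff slightly below their mean, and use their scatter to choose enough replicates to detect a one-third shortfall.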